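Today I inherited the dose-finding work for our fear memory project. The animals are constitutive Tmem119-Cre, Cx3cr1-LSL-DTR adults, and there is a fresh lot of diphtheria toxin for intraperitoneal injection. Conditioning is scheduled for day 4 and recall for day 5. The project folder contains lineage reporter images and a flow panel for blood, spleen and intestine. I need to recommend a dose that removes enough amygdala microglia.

What else will have died by the time the amygdala responds? Escalating until microglia fall cannot tell me, so I will start with both genes in a whole-body atlas. Lung is already on my list, because its interstitial macrophages keep expressing both and respond to about tenfold less toxin. The reporter images show recombination history and could overpredict killing. Current Cre protein and strong Cx3cr1 activity are better guides.

That tenfold gap is rough, and my lot is untested. I will try 0, 50, 150 and 500 ng once each, with injected receptor-free littermates, and go higher only if too many microglia remain.

I need matched brain and peripheral samples on days 1, 3, 4, 5 and 7. Day 1 is essential, since lung recovery can begin around day 3. My panel must give absolute counts of CD64-positive interstitial macrophages after excluding CD11c-high alveolar cells, plus monocytes, neutrophils and eosinophils.

I doubt any dose will hit microglia alone. In that case I will recommend an additional low-dose behavioral group, checking that its microglia stay intact and its lung depletion lasts through recall. Impaired memory there would challenge a solely microglial account.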